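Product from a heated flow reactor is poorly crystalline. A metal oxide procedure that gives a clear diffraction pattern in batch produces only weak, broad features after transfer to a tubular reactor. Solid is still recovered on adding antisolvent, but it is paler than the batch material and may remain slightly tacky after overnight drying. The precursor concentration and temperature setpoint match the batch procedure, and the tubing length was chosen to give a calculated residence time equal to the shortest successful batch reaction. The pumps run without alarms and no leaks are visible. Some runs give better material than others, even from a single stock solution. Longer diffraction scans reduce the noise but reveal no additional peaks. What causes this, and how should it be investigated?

The likeliest cause is too little time at temperature, leaving partly converted precursor and organics. Calculated residence time includes warming up and ignores gas or vapour, which expels liquid early and erratically. Batch reactions also benefit from their heating ramp.

Time a dye pulse through the hot reactor, watch for bubbles and measure the temperature beside the coil. Early arrival with bubbles calls for degassing or back pressure within the tubing's hot rating. A cool coil needs better immersion or stirring. Then halve the flow.

Reheat some crude output under batch conditions. Improvement supports incomplete reaction, so lengthen the coil. If only an open flask works, the chemistry probably needs air or loss of volatiles.

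Wash tacky samples twice more to remove organics. Annealing is the fallback, although it coarsens particles.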